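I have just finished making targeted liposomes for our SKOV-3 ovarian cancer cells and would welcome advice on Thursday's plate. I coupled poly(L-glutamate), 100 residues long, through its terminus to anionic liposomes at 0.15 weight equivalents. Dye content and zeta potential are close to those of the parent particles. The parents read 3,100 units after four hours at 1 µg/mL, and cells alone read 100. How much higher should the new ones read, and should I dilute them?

Please do not dilute them, as they will probably read lower. At that loading, terminally attached chains seem to act like a polyethylene glycol coat, obstructing the binding your parent particles already have. Expect about a tenth of the net signal despite the matching zeta potential: 100 + 0.1 × (3,100 − 100) = 400 units.

For Thursday, plate cells alone, parents at 1 µg/mL, and the conjugate at 1, 3, 10 and 20 µg/mL. Take off the cell-only reading, allow for any brightness difference, and divide by dose. Where the response is linear, the conjugate-to-parent ratio is your relative association. Its reciprocal estimates the dose multiplier, so prepare enough to work at around 10 µg/mL. Check viability and wash background before adopting that dose.

If your goal is stronger binding, or the curve flattens too low, coat the parents with poly(L-arginine) and then adsorb free poly(L-glutamate). That arrangement can exceed the parents about tenfold.

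Support for both factors is limited to one ovarian line, so keep the parent control for every formulation. Tethering a different polymer can even help, as hyaluronan can with liver cancer cells that express abundant CD44.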